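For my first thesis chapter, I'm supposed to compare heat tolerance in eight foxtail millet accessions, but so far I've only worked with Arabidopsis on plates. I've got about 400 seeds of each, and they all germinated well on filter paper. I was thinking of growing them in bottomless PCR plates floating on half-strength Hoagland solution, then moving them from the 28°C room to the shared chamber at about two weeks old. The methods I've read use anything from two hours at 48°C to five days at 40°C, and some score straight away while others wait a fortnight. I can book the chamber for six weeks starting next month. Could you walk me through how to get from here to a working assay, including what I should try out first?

Your floating plates should work, so start by finding a treatment that kills about half the seedlings. Published conditions transfer poorly between chambers. I would try 45°C and score after recovery, since early scorching predicts survival poorly.

- Before the booking, grow ten seeds per accession as a rehearsal. Use alternate wells, shade the solution, keep it near pH 5.8 and change it twice weekly. If seedlings crowd or topple, treat at ten days. Sow the pilot two weeks before your slot.
- In week one, heat 12 seedlings per accession for each of 3, 6, 12 and 24 hours. Log air and solution temperatures, and hold humidity near 60 to 70%.
- In week two, check regrowth and choose a duration. If everything survives, try 48 hours or 47°C. If everything dies, try 42°C. Sow weekly so that plants are ready for week three's confirmation.
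- In weeks four to six, do three independent runs, each with 36 heated and 12 unheated seedlings per accession. Spread these across at least three heated tubs, randomising all eight accessions within each.

This leaves about 200 seeds each for confirmation and mishaps. Always start at the same hour, recover at 28°C, and score new leaf growth at 7 and 14 days. Also record shoot weight relative to unheated controls, which can separate accessions with similar survival.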